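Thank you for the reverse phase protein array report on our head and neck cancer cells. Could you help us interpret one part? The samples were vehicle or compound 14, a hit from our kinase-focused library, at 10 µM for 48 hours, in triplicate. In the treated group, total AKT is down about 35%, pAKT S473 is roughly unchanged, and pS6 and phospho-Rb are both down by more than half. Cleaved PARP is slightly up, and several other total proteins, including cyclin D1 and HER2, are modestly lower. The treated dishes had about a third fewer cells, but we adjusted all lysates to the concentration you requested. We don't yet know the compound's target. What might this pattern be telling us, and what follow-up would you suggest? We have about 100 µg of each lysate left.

The pattern most likely reflects reduced mTORC1 signaling and G1 arrest, with a little apoptosis. After 48 hours at 10 µM, these could be secondary effects, so they don't identify the target. Unchanged pAKT despite lower total AKT could reflect feedback, but doesn't establish activation.

Losing AKT, HER2 and cyclin D1 together also suggests HSP90 inhibition or reduced translation. Another possibility is ATP-competitive AKT inhibition, which can lower total AKT over long treatments, masking the usual pAKT rise.

Use about 40 µg of each lysate for two blots, covering pAKT, AKT, pPRAS40, pS6, HER2 and HSP70, normalized to total protein stain. HSP70 induction would favor HSP90 inhibition.

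Then treat fresh cells with 0.1, 1 and 10 µM for 1, 6 and 24 hours. If pS6 falls within an hour, before the totals, a direct signaling effect is likely and a kinase panel is worthwhile. An early pAKT rise with falling pPRAS40 would point toward AKT itself.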